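To measure peptide released by leaky E. coli, one commonly acidifies the culture liquid, clarifies it and runs chromatography. In reactor samples this can miss almost everything, probably because membrane vesicles keep the peptide from being extracted. More generally, a procedure stopped by an enclosure reports too little.

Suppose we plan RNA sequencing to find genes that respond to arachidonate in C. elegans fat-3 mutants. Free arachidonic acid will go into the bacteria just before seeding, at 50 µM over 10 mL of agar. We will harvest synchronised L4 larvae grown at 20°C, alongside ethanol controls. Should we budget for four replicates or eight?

This plan also relies on a molecule crossing a boundary, and poor passage shrinks the signal in every replicate alike.

| Part | Peptide assay | Worm experiment |
|---|---|---|
| Required movement | Peptide out | Lipid in |
| Likely obstacle | Vesicles | Worm membranes |
| False conclusion | Nothing produced | Few genes respond |

Settle delivery before replication. Supplied this way, methyl arachidonate reduces dauer arrest at 50 µM where the free acid does not, probably through greater permeability. Expression may show the same gap, so pilot both, using 5 µL of 100 mM ethanol stock per plate. Measure arachidonate or its products in washed worms, and expect to base your replicate calculation on the methyl ester samples.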